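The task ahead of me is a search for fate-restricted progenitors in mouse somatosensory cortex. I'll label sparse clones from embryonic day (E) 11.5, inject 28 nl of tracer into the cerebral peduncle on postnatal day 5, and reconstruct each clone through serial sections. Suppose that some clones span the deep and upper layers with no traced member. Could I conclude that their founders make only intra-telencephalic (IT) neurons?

That “only” depends on my method having reached every cell that could contradict it. Methods seldom cover all subtypes and stages equally, and the members they leave behind get wrongly written off. I'm reminded of killing fly neurons with a death gene: the adult looks cleared, but plenty of material lingers during development, possibly still influencing cells assumed to be growing alone.

For me, the overlooked presence would be a non-IT sibling without tracer. Just one would make a mixed clone look pure. Small peduncle injections are known to label mainly E13.5-born neurons and to miss the non-callosal E12.5 cohort, which my clones can include. I'd overcount restricted founders, and might even put IT production first in a lineage where it comes later.

I need affirmative evidence for each IT call. On day 5, while transient callosal axons are still there, I'll saturate the corpus callosum itself with 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites. I'll reconstruct clones in the opposite hemisphere on day 10, using only brains with most upper-layer neurons and roughly 30% of layers 5B and 6 labeled. Any clone with an unlabeled deep member stays unresolved, since callosal filling may be incomplete too.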